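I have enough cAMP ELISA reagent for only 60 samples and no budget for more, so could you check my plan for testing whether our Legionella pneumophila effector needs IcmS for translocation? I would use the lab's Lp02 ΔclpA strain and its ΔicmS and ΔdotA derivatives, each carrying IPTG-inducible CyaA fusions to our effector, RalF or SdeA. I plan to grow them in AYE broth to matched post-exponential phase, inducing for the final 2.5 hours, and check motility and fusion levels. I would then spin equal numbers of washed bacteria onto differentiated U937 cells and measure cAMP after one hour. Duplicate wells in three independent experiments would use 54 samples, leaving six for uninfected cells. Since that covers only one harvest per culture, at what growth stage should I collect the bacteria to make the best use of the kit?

Legionella becomes motile and most infectious as it leaves exponential growth, so post-exponential cultures should give you the strongest signal for your 54 samples. What we need to settle is whether that stage treats the icmS mutant fairly.

IcmS helps present certain effectors to the transporter, but together with IcmW it also binds and stabilises the coupling protein DotL. Without it, DotL is vulnerable to degradation as cultures enter stationary phase. In an ordinary background, a late harvest could therefore weaken the whole machine and make your effector look IcmS dependent when it isn't. That would be an argument for collecting earlier. However, that degradation relies on the ClpAP protease, and all your strains lack ClpA, so I expect DotL to persist. Any other consequences of losing ClpA are shared by the parent you are comparing against.

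Your controls will also tell you whether that reasoning holds. RalF needs little help from IcmS, so it should still be delivered by the mutant, while SdeA delivery should fall sharply. If both collapsed, you would suspect a general transport defect. The dotA strains will show how much cAMP arises without a working transporter, including any from lysed bacteria whose cyclase meets host calmodulin.

Losing a chaperone could also reduce the amount of fusion protein, and IPTG induction could slow a culture enough to leave it at a different stage. You are already checking fusion levels and motility, which covers both. Spinning the bacteria down evens out contact with the U937 cells, and one hour is too short for differences in intracellular replication to matter. None of this justifies giving up replicates to test a second growth stage.

So collect at matched post-exponential phase, when the optical density is levelling off and the cultures have become highly motile, with induction covering the final 2.5 hours. I am fairly confident that this is the best use of the kit, and you should run it as you have laid it out.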